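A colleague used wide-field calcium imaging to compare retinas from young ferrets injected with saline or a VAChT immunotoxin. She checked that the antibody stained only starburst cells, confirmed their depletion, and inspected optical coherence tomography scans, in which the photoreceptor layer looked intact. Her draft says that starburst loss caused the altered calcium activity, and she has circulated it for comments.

Such movies reflect whichever circuitry survives the injection, and antibody staining does not predict survival. Horizontal cells can disappear as extensively as starburst cells beside normal-looking photoreceptors, and routine scans cannot count them. How often this happens is unknown. She should stain eccentricity-matched vertical sections from the imaging age for ChAT, calretinin and Brn3a, counting horizontal cells separately. She should then compare 1 − (treated density / control density) between classes, checking any horizontal cell deficit with calbindin. Until those counts support selectivity, her draft can claim only that treatment altered activity.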